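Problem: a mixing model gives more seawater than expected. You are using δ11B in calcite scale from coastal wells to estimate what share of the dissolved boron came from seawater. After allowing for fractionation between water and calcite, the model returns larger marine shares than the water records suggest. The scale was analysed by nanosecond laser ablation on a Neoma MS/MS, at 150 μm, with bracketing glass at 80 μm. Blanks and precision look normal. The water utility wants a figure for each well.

Check the beam sizes before adjusting the end members. On this spectrometer, ablating carbonate with a wider beam than the glass shifts δ11B upward. Seawater boron is isotopically heavy, so the shift resembles extra marine input. It is easily dismissed because plasma loading, familiar from older instruments, would lower the values.

To test this, leave the glass at 80 μm and analyse a homogeneous carbonate in triplicate at 50, 80 and 150 μm, with precision better than 1‰. Subtract the 80 μm mean from the others. A positive difference at 150 μm implicates the beam, although it may explain only part of the discrepancy.

To fix it, clean the skimmer cone and remeasure with scale and glass diameters no more than 10 μm apart, sharing fluence, repetition rate and mode. Porous scale may ablate faster, but do not reduce its beam to even out the mass. Verify secondary standards of comparable texture and B/Ca, then refit the model.

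Avoid subtracting a blanket offset. The effect has a narrow evidence base and varies among materials.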